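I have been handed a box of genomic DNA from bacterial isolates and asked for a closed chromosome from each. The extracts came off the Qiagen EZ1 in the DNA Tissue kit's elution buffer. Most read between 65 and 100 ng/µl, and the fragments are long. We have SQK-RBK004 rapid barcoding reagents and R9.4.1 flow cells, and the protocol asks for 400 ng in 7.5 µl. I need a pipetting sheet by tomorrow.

My instinct is to divide 400 by each concentration, which gives about 4 to 6 µl. But what else am I pipetting? All that buffer goes into the transposase reaction, and EZ1 eluate reportedly inhibits library preparation above 2 µl, possibly because of sodium azide. Reaching the requested mass could cost me reads.

So I will fix the volume first. Every extract is below 200 ng/µl, so each tube gets 2 µl plus 5.5 µl of nuclease-free water. That delivers 130 to 200 ng for most, and about 125 ng can still close a chromosome. These need no cleanup, even if A260/230 is low, since the buffer itself depresses that ratio.

If any tube falls far below 125 ng, I will bind its DNA to 1× AMPure beads, mix by flicking, elute in about 20 µl of water and measure again. I can then use up to 7.5 µl.

The limit is poorly documented, so spare barcodes will carry one extract at several volumes beside a bead-cleaned portion. Afterwards, I want at least 50× coverage per isolate.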